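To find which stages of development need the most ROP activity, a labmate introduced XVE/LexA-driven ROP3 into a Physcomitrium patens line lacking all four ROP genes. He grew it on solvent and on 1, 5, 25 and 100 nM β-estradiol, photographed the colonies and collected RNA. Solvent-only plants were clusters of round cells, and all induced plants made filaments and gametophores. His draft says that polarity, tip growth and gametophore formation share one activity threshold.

The draft's conclusion does not follow, because every process had already returned at the lowest dose tested. ROP rescue can unfold entirely below 1 nM, with successive states about twofold apart. His plates show only that each threshold is at or below 1 nM.

Above all, he needs a new series of 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, with a ninth plate at 1 µM. Some lines keep responding up to that concentration, so his present range cannot establish a plateau. Any gain in expression or rescue there calls for a further titration between 1 nM and 1 µM. These starting doses have little validation across genes and insertion sites, and he should shift them in twofold steps as needed.

The rest of the repeat should run as follows.

1. Grow starting tissue on about 1 nM, because ROP-null tissue does not yield protoplasts. Allow two days of regeneration before moving plants onto the series.
2. Check that the null phenotype returns on solvent and that the doses leave wild type unchanged.
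3. Assess cell shape, subapical cell length and caulonema frequency on day five. Continue each dose on ammonium-free medium and assess gametophores at four weeks. Include liquid cultures if possible, as rudimentary gametophores may appear there at lower doses.
4. Calculate the fraction restored as transgene transcripts divided by the sum of all four ROP transcripts in wild type. Exceeding native ROP3 can still leave a shortfall against the family. Strong overexpression can also depolarize growth, so measure expression before blaming weak induction for a poor colony.
5. Rank processes by the dose at which they first appear. Low-dose RT-qPCR values may be indistinguishable even when the plants plainly differ.
6. Grow double and triple mutants alongside as benchmarks, and treat caulonema frequencies above wild type as possible incomplete rescue.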